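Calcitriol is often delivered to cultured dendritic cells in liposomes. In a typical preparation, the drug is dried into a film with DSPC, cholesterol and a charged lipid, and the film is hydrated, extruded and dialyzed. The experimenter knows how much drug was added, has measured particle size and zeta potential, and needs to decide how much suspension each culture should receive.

Dosing from the input would overstate exposure about fiftyfold, because cholesterol-containing DSPC liposomes retain only about 2% of the calcitriol, whether anionic or cationic. Unless a rigid membrane is essential, replace DSPC with unsaturated DOPC and expect roughly 60% retention. Size and zeta potential barely change, so neither confirms loading. These estimates rest on limited evidence. For each batch, measure calcitriol by reversed-phase chromatography before extrusion and after dialysis, divide the final amount by the initial amount to find retention, and dose from the measured final concentration.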